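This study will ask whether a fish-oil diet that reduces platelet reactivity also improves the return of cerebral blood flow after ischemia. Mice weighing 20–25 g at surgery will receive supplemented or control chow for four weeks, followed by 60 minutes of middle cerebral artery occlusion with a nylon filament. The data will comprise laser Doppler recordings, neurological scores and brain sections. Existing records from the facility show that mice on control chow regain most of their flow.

The diet comparison will use collagen-coated filaments. Bare nylon causes a mainly mechanical blockage, after which controls may lack less than a fifth of baseline flow, so a null result would say little about the diet. Collagen activates platelets and is expected to enlarge that shortfall to roughly two-thirds.

1. Filaments will be cut from 6-0 nylon to about 20 mm, then heat-blunted, marked and disinfected. Only afterward will their insertion ends be dipped repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dried.

2. The target load will be about 5 µg, equivalent to a microbalance gain of about 100 µg across twenty filaments. Dip count and coated length will be fixed once calibrated. Tips will be remeasured and kept dry, and heparin will be omitted.

3. Relative flow will be calculated as 100 × signal / preocclusion baseline. A valid occlusion must bring it under 20%. Recording will continue for 60 minutes after withdrawal.

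4. Because evidence for the coating is preliminary and does not cover diets, a pilot on control chow will compare coated and bare filaments matched for diameter. The main study will proceed only if coating produces a persistent deficit. Near-complete recovery will prompt checks of collagen activity and load, while excessive mortality will prompt a lighter coat.

5. Pilot variance will determine sample size. The primary estimate will be the difference between diets in mean flow after withdrawal, with its confidence interval.

6. Failed occlusions and vessel perforations will be excluded. Weak reperfusion alone will never justify exclusion, since that would discard the outcome under study.

7. Any flow advantage will be assessed alongside neurological scores and swelling-corrected infarct volumes at 48 hours. It will not be reported as proof of fewer cerebral thrombi, which Doppler recordings cannot show.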